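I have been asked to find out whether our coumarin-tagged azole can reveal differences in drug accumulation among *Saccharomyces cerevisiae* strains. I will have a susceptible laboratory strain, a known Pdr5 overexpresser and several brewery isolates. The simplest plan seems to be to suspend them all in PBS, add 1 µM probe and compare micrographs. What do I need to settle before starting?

I need to settle the medium. At this dose, susceptible *Candida albicans* stays dark in PBS, even with glucose, but labels in rich YPAD. If that is because accumulation requires growth, buffer could leave my yeast dark too and mimic efflux. I'll split growing cultures of the susceptible strain and the overexpresser into PBS, PBS with 2% glucose, and YPAD, load 1 µM for two hours, and image at fixed settings beside unstained cells. I'll stain the brewery isolates in whichever medium labels my susceptible control and separates the pair, preferring YPAD.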